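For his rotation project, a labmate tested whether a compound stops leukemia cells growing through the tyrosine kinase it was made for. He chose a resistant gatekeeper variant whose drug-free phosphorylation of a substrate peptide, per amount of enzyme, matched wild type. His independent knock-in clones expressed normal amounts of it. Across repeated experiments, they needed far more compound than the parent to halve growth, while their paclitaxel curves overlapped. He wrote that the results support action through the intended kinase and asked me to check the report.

His conclusion stands. This comparison becomes hard to read when the substitution weakens the kinase and cells make up the difference with another one. A compound that also inhibits the second kinase can then leave the edited cells no more resistant than the parent, or even more sensitive.

His variant, however, phosphorylates a separate substrate as well as wild type does, and it is present at the normal level. The cells have no lost activity to replace. They also show strong resistance, whereas that kind of compensation would push the result in the opposite direction. There is no reason to delay the report to find a backup kinase or obtain inhibitors that hit or spare it.

He should finish in the usual way, calculating R = EC50(mutant)/EC50(parent) for each independent experiment, averaging the logarithms, and converting the mean and its confidence limits back to ratios. Agreement between clones argues against a clonal accident, and the unchanged paclitaxel response argues against general drug tolerance. With an interval clearly above one, the report can go out as written.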